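Subtracting a blocked response from a control isolates the target only if nothing else that feeds the response has changed.

Ivermectin is used to silence engineered neurons in mice. At high doses it reduces sleep even in animals lacking the functional engineered channel, so the neurons can appear more important for sleep than they are.

BES is used to stop methane-producing microbes. In oxygenated lake water it can also boost methane production, possibly by photosynthetic bacteria, so its targets appear less important than they are. A second action can thus bias either way.

**Exercise**

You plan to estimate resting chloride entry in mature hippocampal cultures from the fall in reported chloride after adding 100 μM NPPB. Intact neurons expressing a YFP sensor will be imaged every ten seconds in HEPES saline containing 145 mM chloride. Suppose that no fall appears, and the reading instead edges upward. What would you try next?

**Solution**

This is another one-drug subtraction, and it resembles the lake case. NPPB closes some channels but also depolarizes neurons by about 10 mV, probably increasing entry through others. The estimate comes out too small, or negative, which makes acid quenching of YFP a tempting excuse.

Chloride can truly rise under a chloride blocker, so test for influx first. Replace most bath chloride with gluconate, leaving about 8 mM, and apply NPPB for three to four minutes. If the rise is abolished, influx is supported. Otherwise, investigate pH and optical effects. Next, measure the drug's depolarization in current clamp. If that causes the rise, holding voltage constant during application should prevent it.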